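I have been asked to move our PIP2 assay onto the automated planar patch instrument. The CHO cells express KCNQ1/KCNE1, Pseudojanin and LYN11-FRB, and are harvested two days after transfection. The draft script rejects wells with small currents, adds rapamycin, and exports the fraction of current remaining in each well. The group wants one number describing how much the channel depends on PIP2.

My worry is the denominator. Pseudojanin is active before rapamycin arrives, and two days with its anchor could remove nearly all of this current. The script would discard the most affected cells and describe only what survived, so a sensitive channel could look indifferent.

Above all, I need wells containing phosphatase-dead Pseudojanin plus anchor. I will also load channel-only cells to check that control, and cells with Pseudojanin but no anchor to see what the anchor adds. I will sort by fluorescence, keep the seal criteria and delete the amplitude filter.

Two minutes after break-in, without rapamycin, I will divide end-of-pulse and peak tail currents by capacitance in 10–25 cells per group. At each voltage, basal inhibition = 1 − (mean test density / mean dead-control density).

If baselines match, I can compare the exported ratios with time-matched dead wells. Otherwise I will report the loss first and label the ratios as responses of residual current. Labs differ on whether this happens, so my first plate has to settle it for our cells.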